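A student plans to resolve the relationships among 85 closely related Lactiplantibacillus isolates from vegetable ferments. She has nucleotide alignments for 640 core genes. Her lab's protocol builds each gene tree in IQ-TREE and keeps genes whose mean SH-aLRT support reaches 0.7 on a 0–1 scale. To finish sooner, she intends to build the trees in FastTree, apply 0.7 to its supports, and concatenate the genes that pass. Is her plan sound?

**1. Where does a gene's score come from, and does 0.7 mean the same thing in both programs?**

A program fits a tree to the alignment and assigns support to its internal branches, and the mean of those values becomes the gene's score. The score therefore depends on the program as well as the gene. With many close relatives, FastTree's SH-like supports can average much higher than IQ-TREE's SH-aLRT supports. A cutoff that keeps about half the genes in IQ-TREE can keep about nine in ten in FastTree, which leaves almost no filter. This is known in core genes of Stenotrophomonas and its relatives, so for her isolates it is a risk to check.

**2. How should she select genes by default?**

She should stay with the program for which the cutoff was set, running it with ModelFinder, fast search and SH-aLRT:

`iqtree -s gene.fasta -m MFP -fast -alrt 1000`

For each tree, she averages the internal branch supports, divides by 100 and keeps the gene if it scores at least 0.7. That threshold is workable, though not a proven optimum. She then divides the number kept by 640 and reports this fraction with the program and cutoff. If nearly everything passes, the filter has done little, although keeping fewer genes does not guarantee a more accurate species tree.

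**3. What would justify using FastTree if time is short?**

She should run 30–50 of her genes through both programs, put the scores on a 0–1 scale, and compare pass decisions and rankings. Matching decisions justify FastTree at 0.7. If scores shift but the order holds, she can try a FastTree cutoff that reproduces IQ-TREE's choices, verifying it on other genes because this fix is unproven. If the order differs substantially, no cutoff will select the same genes. Her plan is not sound as written, and she should keep IQ-TREE until such a comparison supports switching.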